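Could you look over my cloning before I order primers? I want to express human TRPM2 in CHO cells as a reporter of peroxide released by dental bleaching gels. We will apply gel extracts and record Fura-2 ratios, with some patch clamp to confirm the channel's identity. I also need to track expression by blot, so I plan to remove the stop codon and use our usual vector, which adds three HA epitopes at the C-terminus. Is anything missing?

Change the reverse primer so that it encodes one in-frame HA copy and then a stop, ahead of the cloning site. Sequence the clone to confirm that the vector's repeats lie beyond that stop.

Your present design could make every gel look inert. A C-terminal triple HA nearly eliminates human TRPM2's response to H2O2 and greatly weakens its ADP-ribose currents, probably by disturbing the NUDT9H domain needed for gating. The channel still arrives at the surface at the expected size, so a blot would give no warning. With one copy, function largely returns.

Before applying extracts, compare tagged, untagged and mock-transfected cells by Fura-2, using 10 mM H2O2. Then patch each group with 0.2 and 0.6 mM ADP-ribose, holding pipette free calcium at 1 µM, and divide peak current by cell capacitance. These controls matter because evidence for the rescue is limited and comes from HEK-293 cells.

Finally, check that you can detect the single epitope. If the band is faint, load more protein or optimize the blot, keeping the tag at one copy.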